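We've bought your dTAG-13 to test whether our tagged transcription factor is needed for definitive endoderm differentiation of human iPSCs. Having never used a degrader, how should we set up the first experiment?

Start with a dose and time course to confirm degradation before testing differentiation. dTAG-13 needs the FKBP12 F36V tag, and both alleles must be tagged, since untagged protein will remain.

- Make a 10 mM stock in DMSO and freeze single-use aliquots. Match DMSO across wells at 0.1% or less.
- Try 5, 50 and 500 nM for 1, 4 and 24 hours, then blot for the protein. If the factor only appears during differentiation, run this pilot at that stage.
- Choose the lowest dose giving near-complete, sustained loss. Micromolar doses can work less well because of the hook effect.

For the main experiment, add dTAG-13 about 24 hours before induction and with every daily medium change. Even with fast degradation, starting at induction may miss an early role, because existing protein or its effects can linger. The lead time your factor needs is uncertain, so include a day 0 start too. Compare tagged and parental cells, each with degrader or DMSO. Treated parental cells reveal compound effects, while tagged cells in DMSO show whether the tag itself impairs differentiation.

At day three or your usual endpoint, measure SOX17 with FOXA2 or CXCR4 by flow and count viable cells. Blot parallel wells at induction and harvest to confirm depletion. Aim for three independent differentiations, ideally with two clones.

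If the factor also supports pluripotency, check OCT4 and NANOG at induction, and shorten pretreatment if they fall. If degradation is incomplete, try dTAGV-1, which recruits VHL instead of cereblon. Once you see a phenotype, vary start and washout times separately to find when the factor is needed, confirming that the protein returns after washout.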